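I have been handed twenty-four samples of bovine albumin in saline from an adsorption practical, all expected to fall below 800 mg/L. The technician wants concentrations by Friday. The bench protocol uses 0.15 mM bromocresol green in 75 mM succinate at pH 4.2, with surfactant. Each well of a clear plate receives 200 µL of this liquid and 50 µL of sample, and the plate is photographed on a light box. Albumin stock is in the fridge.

The usual approach is to keep the established acidic recipe, and its flaw appears when that recipe is dried onto filter paper. There it can be too acidic, costing two- to threefold in slope, and I would try about one pH unit higher with weak buffer. The cause is unsettled, but a rewetted spot need not have the pH of its stock buffer, especially when dye outweighs buffer.

My reagent, however, stays liquid in a plate. There is no paper and no drying, buffer exceeds dye five hundredfold, and saline will hardly move the pH. I can even check the mixture with an electrode. This is the setting the recipe was designed for, and raising the pH would add blue background. I will stay at pH 4.2.

First, I will check the reagent's pH and let everything reach room temperature.

Second, I will prepare standards in saline at 0, 100, 200, 400, 600, 800 and 1000 mg/L. I will keep a few aliquots of the samples to spike with a known amount of albumin.

Third, I will load standards, samples and spikes in triplicate at the stated volumes, mix them, and remove any bubbles. All of these will not fit on one plate, so each plate gets its own standards.

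Fourth, I will photograph each plate after the same interval, with exposure, white balance and position fixed, and take the mean red value from the centre of each well.

Fifth, I will fit the standards over their linear range and inspect the residuals. Each concentration is the reading minus the intercept, divided by the slope. The detection limit is 3.3 times the intercept's standard deviation divided by the slope magnitude.

Finally, I will check spike recovery, dilute and repeat anything above the linear range, and send the technician the means with their spread.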